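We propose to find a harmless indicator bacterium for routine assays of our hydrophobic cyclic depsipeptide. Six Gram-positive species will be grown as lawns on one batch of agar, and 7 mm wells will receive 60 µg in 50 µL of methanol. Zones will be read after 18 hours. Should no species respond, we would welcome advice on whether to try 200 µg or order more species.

Both fallbacks assume that a large dose of a poorly soluble compound is the most sensitive test. Such materials sometimes lose effect as their concentration climbs. Some plant extracts, for example, rupture cell membranes when dilute but appear gentle when concentrated, possibly because the harmful components precipitate.

Here the peptide is already at 1.2 mg/mL, and a blank lawn could be as deceptive as those intact cells. You might reject an excellent indicator, then repeat the error on new species.

I would go lower first. A hydrophobic peptide can clear a wide zone at about 5 µg and none at 50, although limited solubility alone predicts a plateau. The effect is unexplained, and how often it occurs is unknown. Test all six species at 0.05, 0.5, 5, 50 and 100 µg from one stock, keeping 50 µL throughout. For the best responder, bracket both edges of the active range in twofold steps, and set the routine dose on the rising part.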